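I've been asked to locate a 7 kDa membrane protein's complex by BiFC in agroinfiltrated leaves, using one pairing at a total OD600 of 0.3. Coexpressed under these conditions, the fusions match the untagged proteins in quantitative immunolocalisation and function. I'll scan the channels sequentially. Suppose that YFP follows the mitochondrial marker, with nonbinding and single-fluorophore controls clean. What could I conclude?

Bleed-through is the obvious objection, but sequential scans and clean controls would dispose of it.

I'm also relying on one tagged version of a tiny protein, and attachments can change behaviour. A GST purification tag can, for unknown reasons, give a kinase preparation an extra substrate. In BiFC, reciprocal pairings can light different organelles, probably because a fragment obscures a targeting signal.

That would mislead me only if my fusions went somewhere other than the untagged proteins do. They are already known to match, together and at this dose, so further configurations are unnecessary. I'll use the one pairing, score overlap across three experiments, and conclude that the proteins associate at mitochondria under these conditions.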